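"Weak signal, so hardly anything bound." That quick verdict can be quite wrong in electron microscopy of motor proteins on microtubules. The diffraction signal comes from motors sitting at exact intervals, so floppy ones contribute little even when every site is filled. Averaged images show that they are there. In general, when a method detects binding through some further physical property, whatever binds without that property goes missing.

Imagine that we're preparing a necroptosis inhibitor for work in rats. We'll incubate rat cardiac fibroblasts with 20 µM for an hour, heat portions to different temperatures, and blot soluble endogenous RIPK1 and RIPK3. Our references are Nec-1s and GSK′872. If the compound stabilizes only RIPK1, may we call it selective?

Once again, we'd be seeing occupancy through something else. The motors had to be orderly, and our occupied kinase has to become more resistant to heat. Should it fail to, we would overstate selectivity and credit RIPK1 with all the drug's effects.

In mouse and human cells, GSK′872 produces no detectable RIPK3 shift, despite binding and inhibiting the purified kinase. Don't blame floppiness, because here the cause is unknown. In rats the same failure is a suspicion, which comparing GSK′872 with vehicle would settle. Unless those curves separate reproducibly, our compound's unchanged curve tells us nothing.

Plan from the start, then, to decide with recombinant rat RIPK3 kinase domain. Measure dye-based melting with compound titrated down from 30 µM, and confirm by kinase assay. GSK′872 should shift the protein at 30 µM and inhibit it at 1 µM. Verify both before accepting any negative.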